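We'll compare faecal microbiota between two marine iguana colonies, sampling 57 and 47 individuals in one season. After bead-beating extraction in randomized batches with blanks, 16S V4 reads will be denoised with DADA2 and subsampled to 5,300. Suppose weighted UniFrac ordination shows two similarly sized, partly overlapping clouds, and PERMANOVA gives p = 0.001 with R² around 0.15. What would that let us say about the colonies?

I'll trace what reaches that number. Faeces sample mainly the hindgut community, along with some microbes from food and surroundings. Extraction and V4 amplification then favour some taxa over others, but randomized batches keep those biases from lining up with colony, and the blanks reveal reagent contamination. Subsampling to 5,300 reads loses rare variants, which matters little because weighted UniFrac is driven by abundant lineages. Assuming both colonies are collected and stored alike, I see no likely step that would manufacture the separation.

My main question is whether PERMANOVA is responding to unequal spread instead of different average composition. That becomes troublesome when groups are strongly unbalanced and the smaller one is much more variable. Here, 57 versus 47 is a mild imbalance, and the clouds are similar in size. An R² of 0.15 with 104 animals implies a pseudo-F of about 18, against roughly 1 under the null. Unequal spread could not plausibly produce that here. I would report a dispersion test on the full distances, since the ordination shows only a few axes, but wouldn't expect it to change the reading.

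I would conclude that the colonies differ in average abundance-weighted phylogenetic composition of their faecal bacteria in that season. Colony accounts for about 15% of the variation, with the remaining 85% lying within colonies, which fits the overlap. The result doesn't identify the cause, because diet, habitat, relatedness and other local features all vary together when only two colonies are compared.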